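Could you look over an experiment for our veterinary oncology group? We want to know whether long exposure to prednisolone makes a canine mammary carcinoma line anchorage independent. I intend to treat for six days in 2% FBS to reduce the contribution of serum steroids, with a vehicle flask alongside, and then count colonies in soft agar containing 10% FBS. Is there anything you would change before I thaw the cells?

Add a vehicle flask kept in 10% FBS, to show what your line can do ordinarily. The human colorectal line LS174T grows in agar after culture in 10% but poorly after about five days in 3%, even with 10% in the agar. That is an informal observation, and nobody can promise it carries over to dog cells or your schedule. If it does, prednisolone could seem to create an ability that it only maintains.

Keep the 2% vehicle flask as the comparison for the drug's effect in low serum. Harvest all flasks alike, plate equal numbers of viable cells, and compare the two vehicle arms first.

Why would the earlier serum matter once the cells are back in 10%? The cause isn't known. Low serum might suppress anchorage-independent growth itself, reduce viability, or leave cells more easily injured during harvest.

You can decide without that answer. If the vehicle arms are alike, use your original design. If the 2% arm is weaker, retain both, add prednisolone in 10% FBS, and claim a gain over normal only if it outgrows the 10% vehicle arm.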